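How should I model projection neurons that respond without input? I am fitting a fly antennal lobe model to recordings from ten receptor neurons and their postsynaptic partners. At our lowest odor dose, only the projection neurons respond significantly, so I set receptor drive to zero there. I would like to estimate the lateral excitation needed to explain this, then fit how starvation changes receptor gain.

Test that zero before fitting anything, or you may assign direct input to lateral connections. Ten recordings can miss an increment that becomes detectable across dozens of converging axons. Pooled detectability can reach Δr√N/σ, with Δr a rate increase your confidence interval allows, N the axon count, and σ the trial-to-trial standard deviation of rate.

Image the receptor terminals as one region, average repeats per fly, and check for dose-dependent signals above solvent. For starvation, constrain receptor gain with spike dose-response curves as well, because terminal calcium can shift without firing changing.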